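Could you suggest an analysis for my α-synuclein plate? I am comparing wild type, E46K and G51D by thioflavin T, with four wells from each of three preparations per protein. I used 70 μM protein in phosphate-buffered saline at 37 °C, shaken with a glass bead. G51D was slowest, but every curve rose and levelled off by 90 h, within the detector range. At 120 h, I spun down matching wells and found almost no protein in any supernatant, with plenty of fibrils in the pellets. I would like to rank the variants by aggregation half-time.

You can calculate the half-times from the data you have.

Much longer recording is needed when these variants aggregate unshaken on DMPS vesicles. There, an early plateau can be a pause, with large rises following hundreds of hours later, so runs last 400–600 h. Your shaken reactions contain no lipid and have used up their soluble protein. The conversion that you want to time has therefore already happened in every variant.

1. Subtract the buffer and dye blank, and inspect each trace. Exclude wells only for identifiable faults, such as a failed seal, and record the reason.

2. Estimate each well's baseline, F0, from the readings before its rise, and its plateau, Fp, from the median of the last 12 h.

3. Normalize each well as y = (F − F0)/(Fp − F0). Different fibril forms can give different brightness, so raw heights should not enter the ranking.

4. Find where y crosses 0.5 by interpolating between neighbouring readings. If the bead causes spikes, first apply the same short running median to all wells. Work on individual traces, because averaging curves with different lags distorts their shape.

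5. Take the median of the four half-times for each preparation. This leaves three independent values per protein.

6. Plot those values with their mean and spread, and express each variant as a ratio to wild type. For a formal comparison, use analysis of variance on the log half-times, with Tukey intervals for the pairwise differences.

7. Rank from shortest to longest half-time, leaving a pair unresolved if its interval includes no difference.

Report the buffer, temperature, bead and shaking settings, since the order applies to those conditions. Include the supernatant measurement as your evidence that conversion was essentially complete. There is no need to keep the plate running for this question.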